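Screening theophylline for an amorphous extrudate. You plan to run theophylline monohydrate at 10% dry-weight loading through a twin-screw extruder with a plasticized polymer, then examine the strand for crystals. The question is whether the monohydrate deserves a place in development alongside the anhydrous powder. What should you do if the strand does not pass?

The customary screen puts everything in one hopper, which can make a useful hydrate look worthless. Carbamazepine dihydrate at 10% turns amorphous near 60 °C when kneaded into already molten Soluplus and vitamin E succinate, while anhydrous drug leaves crystals. In practical experience, preblending erases that advantage. The benefit is established for that system on an 18 mm extruder, so theophylline needs its own test.

Melt your polymer and plasticizer upstream, cool the melt as far as torque permits, and meter in the monohydrate just before a 90° kneading element. At the same dry loading and settings, run two controls: anhydrous drug through that port, and preblended monohydrate. Inspect all three by polarized light microscopy, since diffraction misses traces. Assay degradation too, because the preblend crosses the hot zones.

If either control is crystal-free and undegraded, take that simpler route. If all three contain crystals, reduce the loading or mix harder and repeat. If only the separately fed monohydrate passes, adopt it and measure residual water, dissolution and storage stability.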